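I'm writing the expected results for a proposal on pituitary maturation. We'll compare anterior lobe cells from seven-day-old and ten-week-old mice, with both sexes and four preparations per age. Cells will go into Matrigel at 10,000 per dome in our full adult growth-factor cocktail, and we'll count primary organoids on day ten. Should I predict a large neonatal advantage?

Your prediction depends on a mixture chosen for one population serving another equally well. Requirements differ, and an addition that brings one candidate to its peak can push another away from it. Certain fungal enzymes illustrate this. Their usual helper, glutathione, speeds some of them in a fluorescence assay yet silences others, probably by competing with the test substrate, so supplying it to all hides working enzymes.

Your cocktail has a comparable effect on neonatal cells, although the mechanism needn't be related. They express more Fgf10, Igf1 and noggin themselves, which may make the supplements excessive. As written, your experiment is likely to show a small or unconvincing difference, and you could miss a steep decline with maturation.

Because adult medium suppresses neonatal organoid formation, propose splitting each preparation between it and a reduced medium. Use your supplemented serum-free DMEM/F12 with RSPO1, EGF, SB202190 and cholera toxin at your present doses, keeping all four. Make that your primary comparison, and test the age-by-medium interaction, accounting for the paired cultures. The evidence on size is limited, but you can reasonably predict a neonatal advantage of some tens of times in reduced medium, with adult yield similar in both.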